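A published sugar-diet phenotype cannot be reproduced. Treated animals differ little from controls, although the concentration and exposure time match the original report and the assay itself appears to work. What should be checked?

Check the control diet first, since controls that already receive substantial sugar may have much of the phenotype. Compare absolute values in both groups with the published ones. Controls resembling the published treated animals point to the base diet or husbandry, whereas two normal groups point to insufficient exposure or a resistant strain.

If the controls look affected, compare complete recipes, including molasses, syrups, starch and yeast or protein content. Purified rodent control diets can be rich in sucrose, as can standard fly food. Match the original formulation, temperature and housing density.

If both groups look normal, confirm the sugar's identity and whether the stated concentration was added or total. Then measure intake, because animals often eat less of richer food. Use fresh diet and avoid overheating the sugar. Microbes can also consume it, so live versus killed bacteria matters particularly in worms.

Next, match strain, sex, starting age, fasting period and sampling time. An independent marker such as triglyceride will show whether the diet is having any metabolic effect.

The most informative repeat tests the authors' strain and yours on both recipes, scored blind, with cages, vials or plates as replicates. Ask for their working protocol and power for a smaller effect than published. If that fails despite confirmed exposure, the phenotype may not be robust, which is worth reporting.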